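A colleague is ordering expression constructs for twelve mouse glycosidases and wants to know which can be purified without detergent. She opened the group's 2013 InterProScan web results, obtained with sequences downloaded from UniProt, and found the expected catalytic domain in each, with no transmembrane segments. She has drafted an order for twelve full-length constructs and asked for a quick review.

Reading an empty helix track as solubility assumes that the predictor ran. Around 2013, online InterProScan could silently omit transmembrane predictions for exact UniProt matches, reportedly because of licensing, while changing one residue restored them. All twelve proteins are therefore undetermined, and her constructs could retain anchors. Before ordering, she should confirm that the sequences are complete and run TMHMM and SignalP directly on them. She should plan detergent-free purification of full-length proteins only where those runs find no anchor, allowing for cleaved signal peptides. The domain assignments can stand.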